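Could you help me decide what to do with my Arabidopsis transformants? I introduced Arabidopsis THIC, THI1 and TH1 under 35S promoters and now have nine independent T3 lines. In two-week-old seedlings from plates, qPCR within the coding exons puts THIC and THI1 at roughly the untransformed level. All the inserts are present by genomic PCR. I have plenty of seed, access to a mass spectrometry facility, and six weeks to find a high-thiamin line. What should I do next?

Most people would first screen more transformants for higher expression, but that could pass over excellent lines. Your primers pool native and introduced transcripts. The native genes seem to be turned down as the pathway strengthens, THIC through its riboswitch and THI1 by an unknown route, although direct evidence is lacking. Your transgenes may be working, with free thiamin already up more than tenfold.

1. Resow all nine lines alongside wild type. Harvest RNA and metabolite samples from the same plates at one fixed hour.
2. Alongside the totals, assay a transcribed, construct-only region of each transgene. Wild type must be blank. Scale these signals to a weak but verified overexpressor, and never subtract them from totals.
3. Request LC–MS/MS for thiamin, its monophosphate, its pyrophosphate, and the precursors HMP and HET.
4. Have half of each extract treated with phosphatase. Its thiamin gives total B1 and should match the three vitamers' molar sum in the untreated half.
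5. Advance expressing lines on their measured free thiamin and total B1, reported separately.

Suspect silencing only where transgene RNA is missing and the metabolite profile looks untransformed.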